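Mutating sites in an enhancer, a DNA switch for a gene, is meant to reveal what each bound factor does. Yet a site whose loss silences the gene may work by blocking a repressor. Remove the repressor's sites too, and expression returns.

Immunologists likewise remove T cells to learn their role. In some infected mice, losing either of two subsets lowers survival, while losing both barely does. The mechanism is unknown, though one subset may restrain the other. In the enhancer, and possibly in the mice, a removal changes how the survivors behave.

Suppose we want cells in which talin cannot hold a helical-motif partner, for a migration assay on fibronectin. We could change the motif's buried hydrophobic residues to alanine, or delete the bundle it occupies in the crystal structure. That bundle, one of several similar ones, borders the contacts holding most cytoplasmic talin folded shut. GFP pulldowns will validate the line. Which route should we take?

The deletion takes one part from a set whose members affect each other, and such cuts can release whatever was held in check. Here the restrained parties would be the other bundles, although what they release is more binding. The supposed non-binding line could hold extra partner, making its migration misleading.

Mutate the motif. Deleting or destabilising a proven talin site can lift recovery above wild-type, probably by uncovering more binding than it removes. Talin's other sites are uncertain, so a double removal is impractical, whereas one motif mutation should disable them all.

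1. Make the alanine mutant, leaving talin intact.
2. Run at least three pulldowns, normalised to captured bait.
3. Include tag alone, since wild-type may be a masked baseline near background.
4. If you also make the deletion, check that the motif mutation abolishes any gained binding.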